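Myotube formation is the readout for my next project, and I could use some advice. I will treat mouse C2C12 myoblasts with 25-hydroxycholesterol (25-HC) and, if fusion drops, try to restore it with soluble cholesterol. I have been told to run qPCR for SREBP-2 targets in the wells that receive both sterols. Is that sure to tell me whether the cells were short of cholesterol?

No. It reveals whether repression survives the rescue, but does not identify what restores fusion. In activated human CD4+ T cells, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts, lifting the block it was meant to bypass. Assume neither outcome in myoblasts.

Measure Ldlr, Hmgcs1, Fdft1 and Dhcr7 alongside fusion with vehicle, each sterol and both. Report likely bypass only if transcripts stay low as fusion returns. If they recover, test the carrier alone and see whether cholesterol rescues a statin block before claiming a shortage.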